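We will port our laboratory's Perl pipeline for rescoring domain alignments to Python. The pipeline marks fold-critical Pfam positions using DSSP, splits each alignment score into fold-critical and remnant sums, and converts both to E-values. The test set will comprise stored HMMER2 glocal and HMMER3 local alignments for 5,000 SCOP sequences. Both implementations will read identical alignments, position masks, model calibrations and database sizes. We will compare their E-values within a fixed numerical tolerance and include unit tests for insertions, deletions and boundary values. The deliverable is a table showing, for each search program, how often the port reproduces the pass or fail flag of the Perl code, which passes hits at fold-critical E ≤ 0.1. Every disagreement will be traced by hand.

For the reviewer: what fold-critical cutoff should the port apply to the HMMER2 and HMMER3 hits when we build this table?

The table is meant to show whether the Python code makes the same decisions as the Perl code, and the Perl code passes hits at a fold-critical E-value of 0.1 or less. Any other cutoff in the port would create disagreements for hits lying between the two thresholds, even if every calculation had been translated perfectly.

The strongest reason to consider separate cutoffs is that HMMER2 glocal and HMMER3 local alignments are scored differently and rest on different statistical assumptions. A local alignment may also cover only some of a domain's fold-critical positions, so 0.1 need not give the same sensitivity or error rate for both programs. That would matter if you were comparing their ability to recognize SCOP homologs. Here, however, each program's hits are compared only with the same hits processed by the Perl code, so any statistical miscalibration should appear equally on both sides.

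Differences in database size, model calibration or DSSP assignments could also move E-values across the threshold for reasons unrelated to the port. Your design rules these out by supplying identical sizes, calibrations and masks, while the stored alignments remove any variation from rerunning the searches.

Rounding might flip the flag for a hit almost exactly at 0.1, but the boundary tests and hand tracing should distinguish that from a mistaken inequality. Conversely, matching flags could conceal a scoring error in hits far from the threshold. Your direct comparison of E-values covers that possibility, and the insertion and deletion tests address the places where a mask is most likely to slip out of register.

I am confident that the design answers the question it poses. Apply fold-critical E ≤ 0.1 to both the HMMER2 and HMMER3 hits, and build the table as proposed.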